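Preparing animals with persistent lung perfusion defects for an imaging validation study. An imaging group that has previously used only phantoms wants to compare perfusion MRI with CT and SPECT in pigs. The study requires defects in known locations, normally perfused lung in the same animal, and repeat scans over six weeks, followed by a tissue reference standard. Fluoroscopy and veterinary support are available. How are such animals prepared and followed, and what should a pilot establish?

I would occlude selected segmental pulmonary arteries with plugs or coils through a venous catheter. Autologous clot lyses too readily in pigs, and beads scatter.

1. After ethical approval, acclimatize three or four pilot animals for a week. Farm pigs of 25 to 30 kg may gain 20 kg or more, so minipigs make registration easier.
2. Obtain baseline scans under ventilated anesthesia.
3. Place a 6 to 8 Fr femoral or jugular sheath under ultrasound, give about 100 IU/kg heparin, and map the branches angiographically, monitoring ECG and pulmonary pressure.
4. Occlude one or two caudal segments, leaving the opposite lung as the control. Use MR conditional nitinol plugs oversized by 30 to 50%, or tightly packed platinum coils for smaller branches. Glue avoids metal but is harder to control, and its Lipiodol confounds CT iodine maps.
5. Confirm occlusion after ten minutes, recover with analgesia, and check breathing, temperature, appetite and the puncture site daily against agreed humane endpoints.
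6. Scan within a few days and at two, four and six weeks. Run all modalities in one session with matched position, oxygen and breath-hold pressure. Recruit the lungs before each scan, because atelectasis creates its own defects.
7. After the final scan, inject 15 micron fluorescent microspheres into the right atrium, then euthanize. Fix the lungs inflated and slice in the imaging plane for regional counts and histology.

The pilot should establish that defects persist, are large enough for SPECT to resolve, and remain aerated rather than infarcted. It should also show that animals tolerate the sessions, that tissue registers to images, and how much repeat measurements vary, which sets your sample size.

Test the devices for artifact in your phantoms first. If it is unacceptable, 15 cm strands of size 0 silk, flushed in singly with saline, can lastingly block large arteries without metal, but they cause inflammation and you would need to check that they stay within your chosen segment. Also expect bronchial collaterals to produce late MRI and CT enhancement where macroaggregated albumin SPECT stays cold, so base the comparison on the pulmonary first pass.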